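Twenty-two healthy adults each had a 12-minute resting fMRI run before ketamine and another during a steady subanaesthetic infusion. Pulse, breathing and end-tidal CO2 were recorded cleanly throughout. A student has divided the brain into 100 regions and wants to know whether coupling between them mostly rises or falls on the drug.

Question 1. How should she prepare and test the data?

Answer. She should include spatial independent component analysis (ICA) in the clean-up and compare results with and without it. Her main model removes ICA noise time courses, 24 motion terms and physiological regressors together. Three alternatives use ICA, physiology or tissue signals alone, each with motion. For each, she tests atanh(r_drug) − atanh(r_baseline) across participants with false discovery rate correction.

Question 2. Why are her clean recordings insufficient?

Answer. Ketamine alters physiology, and spatially structured artefacts can survive regression and resemble extra coupling. Physiological or tissue regression can give mostly increases where ICA gives mostly decreases, so her headline could reverse.

Question 3. Could a reversal simply come from using more regressors?

Answer. She can check by randomising the Fourier phases of each ICA and physiological regressor until its correlation with the original is below 0.1 in magnitude, then adding these to the tissue model. If that reproduces the ICA result, she should suspect nonspecific signal loss. Otherwise she should favour ICA but show every pipeline, because ICA can also remove neural signal.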